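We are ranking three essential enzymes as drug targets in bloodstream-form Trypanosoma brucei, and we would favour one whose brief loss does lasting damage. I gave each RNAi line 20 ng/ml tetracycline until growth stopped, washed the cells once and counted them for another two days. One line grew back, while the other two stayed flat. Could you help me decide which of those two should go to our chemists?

A ranking made now could mistake continuing RNAi for lasting damage. A sensitive line can arrest fully at about 2 ng/ml tetracycline, so even your modest dose may be a tenfold excess, and residual inducer could keep the target suppressed.

Repeat the pulses with doxycycline, minimised separately for each line. Using tetracycline-free serum, centre the titration on 300 pg/ml by testing 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml beside full induction. Take the lowest dose that reproduces the full arrest every time. Doxycycline binds the repressor tightly, but at such levels washing can remove enough to permit recovery. It is also said to be more consistent than dilute tetracycline. This guidance rests on one VSG line, and washout failure at higher doses is unproven, so include your old condition.

After washing, track counts and target mRNA for at least three days. Compare cloning efficiencies against washed, uninduced cells, and confirm that any regrowth arrests again with 1 µg/ml tetracycline. Favour the enzyme whose temporary depletion leaves the fewest cells able to form clones.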